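When can a number be borrowed from another system? Take gene delivery with BaEV-coated vectors, which can use two receptors. A dose calibrated on ordinary cells mainly measures entry through the better one. Human cells with only the other admit very little, so a schedule based on the usual yield falls badly short.

Cholesterol assays offer a second case. With human serum, the transporter ABCA1 handles a substantial share of export from macrophages. With mouse serum its share is small, possibly because its preferred acceptor is scarcer, so an experiment sized on human expectations may have too few replicates. Both plans inherit the quantities of the source system.

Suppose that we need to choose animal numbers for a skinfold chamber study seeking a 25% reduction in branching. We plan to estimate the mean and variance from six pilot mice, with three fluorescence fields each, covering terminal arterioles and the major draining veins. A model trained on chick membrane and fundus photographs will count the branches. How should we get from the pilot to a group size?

Here the borrowed quantities are hidden in the model. Like the dose or the transporter's share, its notion of a vessel comes from elsewhere, and it may recast broad veins as several narrower ones. The pilot's mean would be inflated and its variance could partly reflect vein width, making the calculated group size unreliable.

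The explanation is tentative, but in chamber images this tool can trace one thick vessel as a mesh and count junctions more than once. Counts can reach about tenfold manual values despite similar lengths and acceptable overlays. That figure is no correction factor, so validate the counts before calculating power.

1. Define which vessels count, including whether capillaries do.
2. Have one rater mark the widest-vessel regions and a fine-vessel region before viewing overlays.
3. Inspect the widest vessels first, tallying internal junctions and duplicate markers separately.
4. If these are common, count all eighteen fields manually, at roughly twelve minutes each.
5. Calculate group size from the validated per-mouse counts, and use the same counting method in the study.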